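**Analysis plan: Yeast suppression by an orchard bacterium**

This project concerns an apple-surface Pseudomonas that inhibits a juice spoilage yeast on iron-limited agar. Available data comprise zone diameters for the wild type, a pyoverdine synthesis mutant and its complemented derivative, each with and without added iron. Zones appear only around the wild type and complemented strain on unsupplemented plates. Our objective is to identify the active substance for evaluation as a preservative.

Every existing comparison switches the whole pyoverdine pathway on or off, so none can exclude another antifungal that depends on it. The primary analysis will therefore compare wild-type zones with those from HPLC-pure pyoverdine at doses spanning measured production, using the same yeast and agar, with solvent and iron-loaded controls. We will also plot activity against pyoverdine content for extracts from several low-iron media, assayed on one agar. High content without activity will indicate insufficiency. Unless realistic doses reproduce the inhibition and activity purifies with pyoverdine, we will report the substance as unidentified.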